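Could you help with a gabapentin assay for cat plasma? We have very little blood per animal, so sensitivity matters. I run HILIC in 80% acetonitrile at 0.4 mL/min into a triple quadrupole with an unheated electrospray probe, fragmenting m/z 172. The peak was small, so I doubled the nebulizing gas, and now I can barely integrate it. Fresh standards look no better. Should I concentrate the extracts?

Peaks can shrink like this when an amine ionizes well but reaches the analyzer carrying acetonitrile. In an unheated source, extra nebulizing gas and fast LC flow can move nearly everything into [M+ACN+H]⁺, so [M+H]⁺ fades even as total signal grows.

Before concentrating anything, run a standard through the column in full scan and compare m/z 172 with 213. Record both intensities at several gas settings and LC flows. If 213 dominates even with strong drying gas and a hot desolvation line, adopt it as your precursor. Select fragments of gabapentin itself, because simple solvent loss is less selective. Follow the labeled standard's adduct too, calibrate on area ratios, and lock the settings.

This behavior is documented for a different amine on one instrument model, so let cat plasma decide. Compare slopes, matrix factors and sample concentrations from both precursors, and require accuracy within ±20% and a CV of at most 20% at your lowest calibrator. If 172 performs better with both flows reduced, keep it.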